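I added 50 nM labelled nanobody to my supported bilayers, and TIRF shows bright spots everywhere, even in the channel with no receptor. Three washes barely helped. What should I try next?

Check the bilayer first, because wash-resistant spots without receptor most often mean nanobody stuck to glass through defects. Include about 0.1% of a spectrally separate lipid dye and bleach a patch. You want an even field with roughly 90% recovery or better, though tiny holes can escape this test. Image before adding nanobody too, to exclude fluorescent dirt.

If the bilayer is patchy, clean the glass with 2% Hellmanex, rinse thoroughly and plasma treat just before use. Use fresh, small vesicles at about 0.5 mg/mL, rinse away the excess and never let air through the channel. Either way, block with 1 mg/mL BSA or casein for 20 to 30 minutes.

Next, suspect aggregates, particularly if spots vary in brightness and bleach in many steps. Spin the nanobody at 100,000 g for 20 minutes, or use size exclusion, which also removes free dye. Then try 1 to 5 nM, since 50 nM is high for TIRF.

If spots persist on a good bilayer, look at the label. ATTO 647N and similar hydrophobic dyes stick to membranes, so try a single Alexa 488 per nanobody. And if you use nickel lipids, remove any His tag from the nanobody, or it will bind without receptor.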